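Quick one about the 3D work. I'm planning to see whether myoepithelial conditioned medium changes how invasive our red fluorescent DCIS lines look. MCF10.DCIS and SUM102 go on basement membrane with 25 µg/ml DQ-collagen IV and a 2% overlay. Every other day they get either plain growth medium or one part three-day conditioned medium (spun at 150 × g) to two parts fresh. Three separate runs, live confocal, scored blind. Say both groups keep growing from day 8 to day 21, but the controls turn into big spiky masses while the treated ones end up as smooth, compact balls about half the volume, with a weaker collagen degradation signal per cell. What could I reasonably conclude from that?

My first thought is whether used medium could simply be killing or starving the cells, since that would also give smaller structures. But the treated cultures keep growing from day 8 to day 21, and they receive two-thirds fresh medium every other day. Even completely exhausted conditioned medium would cut the nutrient supply by only a third. Half the volume is also only about one doubling lost over three weeks. Some extra death could contribute to that, but wholesale toxicity fits poorly with smooth, cohesive, expanding structures.

I also wonder whether the weaker DQ-collagen signal just reflects having fewer cells. Expressing it per cell largely deals with that, and the loss of spikes is separate evidence pointing the same way. Compact structures do expose fewer of their cells to the matrix, so I wouldn't infer direct protease inhibition.

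I would conclude that myoepithelial conditioned medium restrains net growth, invasive morphology and collagen IV degradation in both DCIS lines in this model. That supports a paracrine effect of material released by myoepithelial cells. It leaves open which factor is responsible, whether other cell types would do the same, and how the size difference divides between slower proliferation and increased death.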